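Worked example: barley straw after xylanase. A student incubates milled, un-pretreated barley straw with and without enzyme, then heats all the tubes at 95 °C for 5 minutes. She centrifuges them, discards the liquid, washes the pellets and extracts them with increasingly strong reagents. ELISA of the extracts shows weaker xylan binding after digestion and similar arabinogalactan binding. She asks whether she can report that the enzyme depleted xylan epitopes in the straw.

Whether a heat stop matters depends on the fraction being analyzed. It is a concern when the liquid from un-pretreated biomass is profiled, because much of the dissolved arabinogalactan and rhamnogalacturonan-I signal can disappear, probably as protein-linked glycans precipitate. Such liquid should be chilled, clarified and frozen.

This student discarded the liquid and measured extracts of the washed solids. Brief heating has little effect on the profile of un-pretreated residue, so her stopping procedure is appropriate and the digests need no repeating.

She should analyze the plates in the ordinary way. After subtracting blanks, she compares each digested extract with the matching no-enzyme extract at the same loading, and judges the differences against variation among replicates. She also considers how much sugar each extraction recovered, since wells loaded with equal sugar describe composition rather than total amount.

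If the xylan decrease is consistent, she can report that digestion depleted extractable xylan epitopes. The similar arabinogalactan readings can also be taken at face value, as showing no detectable change in those extracts.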